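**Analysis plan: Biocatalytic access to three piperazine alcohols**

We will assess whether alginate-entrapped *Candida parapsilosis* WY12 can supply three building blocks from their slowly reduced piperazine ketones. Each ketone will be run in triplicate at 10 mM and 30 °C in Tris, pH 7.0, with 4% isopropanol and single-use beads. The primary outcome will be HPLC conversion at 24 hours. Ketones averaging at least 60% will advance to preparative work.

One-day conversion of such ketones by WY12 depends on the gelling metal, running about 10–30 percentage points higher with fresh zinc beads than with calcium. Calcium data could therefore reject a usable substrate, and an easy control ketone would not reveal the shortfall.

All primary measurements will accordingly use beads formed in chilled 2% w/v zinc chloride, cured for 12 hours and washed three times in 50 mM Tris, pH 7.5. We will report each ketone's mean and standard deviation, and advance those whose fresh zinc-bead mean reaches 60%.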